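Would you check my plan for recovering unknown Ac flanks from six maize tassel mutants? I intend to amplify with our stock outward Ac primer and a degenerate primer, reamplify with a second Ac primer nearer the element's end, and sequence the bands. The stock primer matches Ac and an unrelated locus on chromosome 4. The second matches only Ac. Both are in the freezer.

Keep the nested reaction. It would be needless work with a primer specific to Ac, since linear cycling, brief permissive priming by a degenerate walker and reamplification from a shared tail then give true junctions directly.

Your stock primer, however, also binds that unrelated locus, and restricting the walker cannot exclude products that start there. Your inner primer selects against them because they lack its site. Dilute the first reaction, reamplify with the inner primer as planned, and keep the sequences that run through the Ac end into a flank.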